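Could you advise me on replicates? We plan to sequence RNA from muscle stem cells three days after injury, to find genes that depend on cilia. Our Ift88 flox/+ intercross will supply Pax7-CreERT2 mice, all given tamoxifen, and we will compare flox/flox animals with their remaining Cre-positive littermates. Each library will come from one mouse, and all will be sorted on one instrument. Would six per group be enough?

That depends on who the remaining littermates are, because some will carry a milder version of the change you are testing. Whenever a reference is shifted in the same direction as the test group, their shared response disappears in the subtraction. People who study RNA splicing run into this when a supposedly neutral control sequence itself suppresses a splice site, making true suppressors look inactive.

About four of your six controls would be flox/+, and would lose one allele on tamoxifen. Any transcript that responds to partial loss of cilia would show a reduced fold change and might drop off your list. I can't say which transcripts those are, and extra libraries would not correct their fold changes.

What is known is that deleting a single Ift88 copy in adult muscle stem cells can lower ciliation and impair regeneration. Treat those mice as a partial-loss group, and fill all the control places with tamoxifen-treated, Cre-positive +/+ littermates. If half the pups inherit Cre, about 48 should give six of these and six knockouts. Sequence heterozygotes separately if dosage interests you, and set your final replicate number from pilot variation in the +/+ and flox/flox groups.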